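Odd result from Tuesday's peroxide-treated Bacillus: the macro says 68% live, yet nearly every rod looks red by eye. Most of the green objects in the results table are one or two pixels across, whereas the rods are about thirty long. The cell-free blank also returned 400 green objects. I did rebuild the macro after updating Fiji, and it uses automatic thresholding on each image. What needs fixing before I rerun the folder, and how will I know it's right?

The macro is counting noise as live cells, most likely because automatic thresholding drops into the background when an image has little green signal.

Subtract background with a rolling ball radius of about 50 pixels, then use fixed thresholds for each channel, set from controls taken at Tuesday's exposure. In Analyze Particles, start with a minimum area of 30 square pixels, making sure the units aren't microns. Set the Black background option explicitly, and count cells positive in both channels once, as dead.

Before rerunning, check that the blank gives almost no objects, live and killed controls read as expected, and five hand-counted fields agree within about five percentage points. Save outline overlays so you can see that it is counting rods, and redo anything else analysed since the rebuild.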